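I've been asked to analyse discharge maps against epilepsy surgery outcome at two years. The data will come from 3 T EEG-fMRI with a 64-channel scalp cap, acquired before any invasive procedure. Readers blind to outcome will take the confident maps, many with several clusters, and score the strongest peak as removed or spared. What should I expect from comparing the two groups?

Hindsight bias is the obvious objection, but the readers won't know who recovered.

What gives me pause is that "spared" covers unlike cases, and a subgroup that fares differently can wash out an association. With intracranial recordings, patients who lose only a weaker cluster can do well, so their maps are best called indeterminate. That finding varies by lab, and I'd check it in any implanted series. Its proposed source is signal loss around contacts, which pushes the important cluster down the ranking.

Our patients will have no contacts in the brain, though, and pooling has worked for scalp recordings. I expect poorer outcomes when the peak is spared. I'll keep the two groups and compare Engel I–II with III–IV as planned.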